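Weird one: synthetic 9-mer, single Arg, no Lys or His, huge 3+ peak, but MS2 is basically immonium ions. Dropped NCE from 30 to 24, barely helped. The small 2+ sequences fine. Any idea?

Most likely the 3+ is still getting far too much energy. When a short peptide's charge exceeds its count of Arg, Lys and His, the best NCE for a 3+ can be in the mid-teens, so 30 and 24 could both be well past the optimum. Arg holds one proton, but with no Lys or His the other two are mobile, and charge repulsion in such a short peptide makes the backbone very easy to break. The first b and y ions then fragment again, leaving immonium ions. The 2+ has only one mobile proton and tolerates more energy.

The optimum varies with peptide and instrument, so infuse the peptide, or repeat the precursor in a targeted method, from NCE 4 to 30 in steps of 2. Choose the energy where the fifth strongest fragment of three or more residues is most intense, even if plenty of precursor survives, and include doubly charged fragments when annotating. Check that the method specifies charge 3, since the applied energy depends on the charge the instrument assumes. Run the series as separate scans, because stepped energy merges the spectra and hides the optimum.

The other possibility is that the big peak isn't your peptide, as a strong 3+ is a little unusual with so few basic sites. That takes a minute to check: it should have isotopes spaced by 0.33 m/z, give the same neutral mass as the 2+ within a few ppm, and coelute exactly. If it fails, suspect a synthesis impurity or background ion and ignore it.

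If it is yours but goes straight from intact precursor to a few small pieces, there may be no useful beam-type collision energy. Ion trap CID is worth trying if you have it, since it excites only the precursor and largely spares the fragments.

Otherwise, just use the 2+. Compare the two charge states on the signal of sequence-specific fragments, each at its own best energy, because the smaller precursor can still give the better assay. If you need more 2+, a few percent DMSO in the mobile phases often shifts signal towards lower charge, though it will also change retention and the response of your other peptides.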